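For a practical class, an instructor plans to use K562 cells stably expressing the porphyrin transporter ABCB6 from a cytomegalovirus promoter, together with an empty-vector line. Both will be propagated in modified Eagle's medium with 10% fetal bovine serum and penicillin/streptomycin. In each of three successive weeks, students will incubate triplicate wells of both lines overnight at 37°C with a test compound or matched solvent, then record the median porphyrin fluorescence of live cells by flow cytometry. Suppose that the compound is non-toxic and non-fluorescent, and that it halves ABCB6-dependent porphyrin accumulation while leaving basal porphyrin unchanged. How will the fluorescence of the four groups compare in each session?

The cytometer responds to light from fluorescent porphyrins, chiefly protoporphyrin IX, together with ordinary cellular autofluorescence. Heme itself is essentially non-fluorescent. The empty-vector line therefore supplies a baseline, B, made up of basal porphyrin and background, while the ABCB6 line adds a transporter-dependent increment, A. The compound contributes no light and causes no toxicity, so neither can imitate or conceal its effect. If it were inactive, treated and solvent wells would match within each line. If the transgene were inactive, all four groups would sit near B.

That last possibility deserves attention because cytomegalovirus promoters can be silenced during passage, and no selective antibiotic is listed for the medium. Cells that lost expression would drift towards the baseline. To erase the pattern in the median, however, something approaching half of the population would have to switch off, or expression would have to fall substantially across the whole culture. The first and last sessions are only about two weeks apart, and such a large loss is unlikely in an established stable line over that period. A modest decline would shrink A without changing the ranking, and each session has its own solvent and empty-vector wells against which to measure the inhibition.

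The same pattern is therefore expected in all three sessions. Solvent-treated ABCB6 cells will be brightest, at B + A, and compound-treated ABCB6 cells will be intermediate, at B + A/2. The two empty-vector groups will be lowest and approximately equal, at B. For illustration, if the ABCB6 line is three times as bright as the control, the four readings will be about 3, 2, 1 and 1. The compound halves the gap between the lines, so total fluorescence in the ABCB6 cells falls by less than half.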